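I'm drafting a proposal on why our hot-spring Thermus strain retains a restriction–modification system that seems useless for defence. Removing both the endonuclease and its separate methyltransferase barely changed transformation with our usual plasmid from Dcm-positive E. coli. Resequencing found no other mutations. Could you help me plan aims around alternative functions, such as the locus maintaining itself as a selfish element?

Make defence your first aim, because you haven't excluded it. Without the methyltransferase, a previously repressed nuclease may attack methylated plasmid and take over as the barrier. Resequencing would miss this, and its frequency is unknown.

Knock out only the endonuclease and calculate mutant over wild-type transformation efficiency with unprotected plasmid. Also check whether your double deletion favours its own plasmid over wild-type-derived plasmid, and whether adding back the methyltransferase selectively rescues methylated DNA. Describe defence against this plasmid as weak only if the endonuclease-only ratio lies tightly around one.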